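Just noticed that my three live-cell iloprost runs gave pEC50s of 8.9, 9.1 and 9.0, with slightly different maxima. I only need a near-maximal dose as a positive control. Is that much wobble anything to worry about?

No, that's very good agreement. Your EC50s span only about 0.8 to 1.3 nM, and small differences in maximum are normal with day-to-day changes in cell number and receptor expression.

Use 100 nM iloprost, which should give about 99% of maximum with a Hill slope near one. Include it on every plate and normalise to it and the vehicle wells to take care of the varying maxima.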